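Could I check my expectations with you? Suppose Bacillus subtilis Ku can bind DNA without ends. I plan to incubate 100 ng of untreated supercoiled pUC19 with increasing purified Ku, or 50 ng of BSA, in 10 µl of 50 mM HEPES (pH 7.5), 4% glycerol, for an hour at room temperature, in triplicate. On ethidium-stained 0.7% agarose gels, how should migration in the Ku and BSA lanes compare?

Start with what goes into the tube. Your 100 ng of pUC19 is roughly 0.06 pmol, mostly supercoiled, probably with a little open circle and dimer. Neither of those has free double-stranded ends, and any linear contaminant is too scarce to account for a shift of the main band. At roughly 70 kDa per dimer, 50 ng of Ku would supply about a dozen dimers per plasmid. Some may stick to the tube, but that mainly moves the onset of the shift up the titration.

During the hour's incubation, a contaminating nuclease could turn supercoils into slower open circles. To mimic binding, it would have to nick much of the plasmid, which is unlikely with purified protein and no added magnesium, unless the Ku storage buffer supplies it. Nicking would also move DNA into one fixed band, whereas loading more Ku should retard it progressively. Treating a duplicate of the highest dose with SDS and proteinase K would distinguish them, since bound plasmid would return to the supercoiled position.

On the gel, Ku could be left behind, because it has no end to thread onto and may dissociate. Low salt favours binding, though, and each plasmid offers many sites, so partial loss should give smearing rather than erase the shift. Keep SDS out of the ordinary loading dye, and preferably stain after the run. At high occupancy, bridged plasmids may stay in the well or stain less brightly, so a fading band needn't mean degradation.

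Given your premise, I expect the supercoiled band to migrate progressively more slowly as Ku increases, with little change at the lowest doses and smearing or well retention possible at the highest. BSA is negatively charged at pH 7.5 and has no appreciable DNA affinity here, so its lanes should look like plasmid alone.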